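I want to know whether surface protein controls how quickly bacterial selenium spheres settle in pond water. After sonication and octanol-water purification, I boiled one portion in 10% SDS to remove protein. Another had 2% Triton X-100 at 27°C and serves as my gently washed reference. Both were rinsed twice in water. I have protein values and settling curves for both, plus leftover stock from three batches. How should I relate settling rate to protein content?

Cap loss and aggregation need not track each other in these particles. Triton removes less of the lipid-rich coating than boiling SDS, yet can cause more clumping, so your reference might settle quickly because it contains clusters. SDS outcomes conflict for unknown reasons, from unchanged diameter to progressive growth.

Because findings vary between laboratories, check untreated, Triton and SDS portions of each batch. Assay lipid, protein and carbohydrate per milligram of dry pelleted particles. Separately measure diameter, polydispersity and zeta potential, and inspect several electron microscopy fields. Then compare settling with both composition and aggregation, using untreated stock as the reference.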